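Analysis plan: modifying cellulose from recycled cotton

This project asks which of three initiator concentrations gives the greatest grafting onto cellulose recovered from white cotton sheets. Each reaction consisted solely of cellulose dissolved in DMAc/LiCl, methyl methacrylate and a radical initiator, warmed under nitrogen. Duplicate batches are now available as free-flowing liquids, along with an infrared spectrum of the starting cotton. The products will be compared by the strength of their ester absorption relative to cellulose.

An ester band counts all the methacrylate polymer in a specimen, whether or not it is attached to cellulose. In formulations with a divinyl crosslinker, this can include unextractable microgel, which must be taken out before the cellulose is regenerated. Our only monomer has a single vinyl group, so the ungrafted polymer will be extractable and the standard purification applies.

We will precipitate each batch in excess water and rinse away the solvent and salt. The solid will be dried, ground and Soxhlet-extracted with acetone, which dissolves free poly(methyl methacrylate). This extraction is the decisive step, since water leaves that polymer behind. It will continue until the vacuum-dried mass no longer decreases.

We will then measure the ester peak near 1730 cm⁻¹, normalize it to the cellulose peak at 897 cm⁻¹ and rank the initiator concentrations, showing both duplicates. A physical blend, processed identically, will indicate how much unbound polymer resists extraction. The ratios will serve as comparative indices and will not be presented as proof of bonding.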